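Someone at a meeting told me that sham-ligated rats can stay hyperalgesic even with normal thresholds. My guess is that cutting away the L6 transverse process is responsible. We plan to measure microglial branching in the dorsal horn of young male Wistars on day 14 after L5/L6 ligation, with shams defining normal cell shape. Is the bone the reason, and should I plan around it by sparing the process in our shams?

The effect occurs in at least some such rats, on the operated side, but nobody has pinned it on the bone. Local hypersensitivity from surgery is likely, nerve handling might contribute, and visible scars can sway scorers. Sparing the process therefore isn't an established fix.

Since labs get differing results, test your shams. Grade above-threshold responses at baseline and day 14 from coded footage with backs masked, and compare the changes with those of age-matched naive rats.

Keep the operations matched, and let naive cords define normal branching.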